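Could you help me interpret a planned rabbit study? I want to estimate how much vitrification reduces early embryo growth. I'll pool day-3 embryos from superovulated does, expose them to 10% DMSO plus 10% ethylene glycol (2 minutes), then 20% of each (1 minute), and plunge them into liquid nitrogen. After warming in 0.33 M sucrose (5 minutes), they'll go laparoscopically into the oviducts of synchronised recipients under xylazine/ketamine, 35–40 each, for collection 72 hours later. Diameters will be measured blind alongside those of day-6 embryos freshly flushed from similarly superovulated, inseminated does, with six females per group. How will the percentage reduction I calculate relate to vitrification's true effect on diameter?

Let's draw the two histories side by side. One group is flushed, pooled, vitrified, warmed and transferred into anaesthetised recipients. The other stays undisturbed in its mothers until day 6. We are therefore measuring vitrification together with recovery and transfer.

Could the handling matter enough? Rabbit blastocysts expand from roughly 1 mm on day 5 to nearly 3 mm on day 6, so a delay of just four to six hours costs roughly 15–20% in diameter. Time outside the tract and adjustment to a new female could readily cause such a delay, which may rival the effect we want. Suppose, for illustration, that transfer leaves embryos at 85% of normal diameter and vitrification leaves them at 90% of that. We would calculate a reduction of about 24% when vitrification caused 10%.

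We also have a possible bias in the other direction, because badly damaged embryos may never be recovered or measured. That limits our conclusion to survivors and makes recovery rates worth reporting, but we have no reason to expect it to cancel a handling delay that affects every transferred embryo.

So our percentage will most likely overstate vitrification's true effect, by an amount this design cannot reveal. We need fresh day-3 embryos from the same pool, held for the same time and transferred in equal numbers into equivalent recipients. Comparing vitrified with fresh-transferred embryos then estimates the effect of vitrification, including cryoprotectant exposure and warming, while the undisturbed group shows the cost of transfer.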